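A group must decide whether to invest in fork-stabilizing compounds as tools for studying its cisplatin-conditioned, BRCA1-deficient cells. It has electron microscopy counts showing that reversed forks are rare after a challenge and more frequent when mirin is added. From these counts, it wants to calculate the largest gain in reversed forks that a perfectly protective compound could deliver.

Begin with how a count arises. In a simplified picture, the observed fraction is R = F × S, where F is the fraction of forks that reverse and S is the share surviving. Perfect protection gains F − R.

Substituting the mirin count for F assumes that mirin makes S equal to one and leaves F untouched. However, conditioning can favor PRIMPOL repriming, and mirin suppresses detectable gaps, possibly redirecting an extra fraction D into reversal. Even with complete protection:

R(mirin) − R = F × (1 − S) + D.

Only the first term is recoverable by protection, and these counts cannot separate it from D.

Therefore, test survival through fiber shortening under matching treatments, using unconditioned, challenged cells as the positive control. Test formation without mirin in isogenic proficient cells, where S approaches one, comparing conditioned with unconditioned cultures. Their weaker adaptation makes this a guide to direction only.

Mirin-sensitive shortening supports a real gain. Intact tracts, increased internal gaps and reduced protected reversal predict little gain. D remains hypothetical, and short resection escapes fibers.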